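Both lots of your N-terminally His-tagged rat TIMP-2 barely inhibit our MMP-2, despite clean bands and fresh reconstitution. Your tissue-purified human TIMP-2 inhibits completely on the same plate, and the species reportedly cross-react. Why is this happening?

The N-terminal His tag is almost certainly the cause. TIMP-2 inhibits by using the free amino group and carbonyl of its first residue, Cys1, to coordinate the catalytic zinc of the MMP. Even one extra residue in front largely abolishes inhibition, so the protein can be pure and folded yet inactive. Rat TIMP-2 with a native N terminus should inhibit your enzyme, and your human control shows that the assay works.

Another lot of the same product won't help, but these options should:

- If species doesn't matter, continue with the tissue-purified human TIMP-2.
- If you need rat, use an untagged or C-terminally tagged version secreted from mammalian or insect cells, with documented MMP inhibition.
- If the tag is cleavable, removing it will help only if cleavage leaves Cys1 first. Standard thrombin and TEV constructs leave extra residues.

Misfolding is a distant second possibility, mainly for bacterial material, because TIMP-2 has six disulfides. Oligomers or smearing on a nonreducing gel would suggest it, and the same replacement solves it.

To check the replacement, preincubate active MMP-2 with a 0.25-fold to fivefold molar ratio for 30 to 60 minutes before adding substrate. With nanomolar enzyme, expect nearly complete inhibition at a small molar excess. Please send us both lot numbers and your plate comparison with a request for replacement or credit.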